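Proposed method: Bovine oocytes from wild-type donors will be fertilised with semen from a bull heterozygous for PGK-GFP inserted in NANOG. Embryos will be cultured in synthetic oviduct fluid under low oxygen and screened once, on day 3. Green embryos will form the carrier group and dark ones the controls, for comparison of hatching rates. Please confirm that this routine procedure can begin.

Review: I would run a pilot first. The groups depend on an inserted promoter being active on a fixed day, although it lies in a gene regulated by developmental stage. Insertions can adopt their host's timing, perhaps by sharing its chromatin environment. If this one does, silent carriers will enter the controls and blur any difference in hatching.

In mice, supposedly constitutive PGK reporters become visible when their hosts turn on strongly, at about eight cells for Pou5f1 and in blastocysts for Sox2. For cattle this is only a suspicion, and mouse stages won't transfer directly. Take strong embryonic transcription of bovine NANOG as the provisional onset. Image individual embryos daily beside noncarriers, then genotype them. Set the screening day where carriers separate cleanly, and check that roughly half score positive.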